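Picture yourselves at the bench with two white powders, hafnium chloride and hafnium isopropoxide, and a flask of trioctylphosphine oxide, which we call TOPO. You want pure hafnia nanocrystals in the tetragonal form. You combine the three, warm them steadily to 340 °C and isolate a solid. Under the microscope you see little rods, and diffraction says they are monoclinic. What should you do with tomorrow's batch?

Rods like these arise during warming, most likely because crystals nucleate early, at temperatures that favor lengthwise growth. Capping the final temperature cannot prevent that. So tomorrow, heat the TOPO alone under argon until it is at 340 °C. Only then tip in your two powders, premixed dry in equal molar amounts, all at once. Stir hard, use a shield and vent into the hood. You should get rounded tetragonal dots, which you will confirm by diffraction. Want them a little smaller? Add at 390 °C, and you still keep the phase.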